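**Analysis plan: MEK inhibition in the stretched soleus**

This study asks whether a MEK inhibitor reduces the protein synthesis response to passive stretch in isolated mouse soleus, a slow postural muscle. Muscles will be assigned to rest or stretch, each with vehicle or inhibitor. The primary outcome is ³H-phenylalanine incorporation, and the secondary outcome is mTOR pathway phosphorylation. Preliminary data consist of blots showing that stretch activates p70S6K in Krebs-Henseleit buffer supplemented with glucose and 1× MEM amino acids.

**Medium.** All incubations will use high-glucose DMEM (25 mM glucose). The preliminary blots do not justify retaining the buffer, in which stretch can raise phosphorylation without measurably raising synthesis. With no response under vehicle, there would be nothing for the inhibitor to reduce.

**Validation.** The basis for preferring DMEM is limited to extensor digitorum longus muscle in one laboratory. A soleus pilot must therefore show increased incorporation before the main study begins, and its effect and variance will inform sample size. A rise in phosphorylation alone will prompt a review of the medium before any animals are added.

**Incubation.** Optimal length will be determined for the soleus. Muscles will equilibrate for 30 minutes at 37 °C under 95% O₂/5% CO₂, followed by 90 minutes of rest or intermittent 15% stretch. Medium will be exchanged at 30-minute intervals. The last exchange will contain 2.7 mM phenylalanine, including DMEM's own 0.4 mM, and 10 µCi/mL tracer. An aliquot will be retained.

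**Quantification.** Tissue will receive three ice-cold PBS rinses before homogenization in 10% trichloroacetic acid. After five or more washes, pellets will be dissolved in 0.15 M NaOH for one hour at 55 °C. The rate, in nmol per mg per hour, will be A/(B × 0.5), where A is cpm per mg protein and B is medium cpm per nmol phenylalanine.

**Signaling.** Parallel muscles in DMEM will be blotted for p70S6K Thr389 and 4E-BP1 Ser64, with 150 nM rapamycin used to confirm mTOR dependence. Total 4E-BP1 will be shown separately, because a decline inflates the phospho-to-total ratio.

**Comparison.** Each stretched group will be compared with resting muscles given the same treatment, since MEK inhibition can lower basal signaling without blocking its response to stretch. The primary test will be the stretch-by-inhibitor interaction for synthesis.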